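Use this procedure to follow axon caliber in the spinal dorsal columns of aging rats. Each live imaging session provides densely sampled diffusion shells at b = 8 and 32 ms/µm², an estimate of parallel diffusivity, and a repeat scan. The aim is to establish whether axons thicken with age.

1. Extract regional, normalized harmonic norms of orders zero (SM) and two (SV), because rescanning alone cannot expose model errors.
2. Form y = √b·SM and y = b^(3/2)·SV/(2bD∥ − 3) to isolate radial decay.
3. Convert each through r⁴ = ln(y₁/y₂)/(κ₂ − κ₁), where κ = 7γ²G²δ/(48D₀), G and δ describe the gradient pulse, and D₀ ≈ 2.5 µm²/ms.
4. Compare the radii, since one axonal compartment demands equality. Label both "effective" if noise and plausible D∥ cannot explain a gap.
5. Interpret growth cautiously. Somas drop out of SV, yet glial processes can increase both radii, SM usually most.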